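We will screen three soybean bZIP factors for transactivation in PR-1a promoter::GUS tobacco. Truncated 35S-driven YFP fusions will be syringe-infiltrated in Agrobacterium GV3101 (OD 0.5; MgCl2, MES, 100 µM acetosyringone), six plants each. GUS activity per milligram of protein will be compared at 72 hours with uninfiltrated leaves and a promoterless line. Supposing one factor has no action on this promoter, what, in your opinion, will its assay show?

Let's imagine we have wrongly called an inactive factor an activator. The uninfiltrated leaves were low, the promoterless line was blank, and all six plants agreed. What could those controls have missed? Neither tests what the bacteria do to the PR-1a promoter.

PR-1a is a salicylic acid-responsive defence gene, and we are flooding the leaf with Agrobacterium. Even disarmed strains such as GV3101 can induce PR-1 in tobacco. At OD 0.5, with three days for stable GUS to accumulate, that response is likely to be large enough to pass for transactivation. Infiltration injury and foreign protein could add to it, though probably less.

We might also suspect GUS activity from the bacteria themselves, but our reporter is in the plant genome, and Agrobacterium has negligible activity of its own.

So the inactive factor will most likely show GUS clearly above both controls, giving us a false positive whose size we can't predict. We should infiltrate the same strain carrying 35S::YFP at the same OD, ideally into the opposite half of each leaf, and count only activity above that baseline. If this background leaves little room for further induction, we should lower the inoculum, harvest earlier or use protoplast transfection.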